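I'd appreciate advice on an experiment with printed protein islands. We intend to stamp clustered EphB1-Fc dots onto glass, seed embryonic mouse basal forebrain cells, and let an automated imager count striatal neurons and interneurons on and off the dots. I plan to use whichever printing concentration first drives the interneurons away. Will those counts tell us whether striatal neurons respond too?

That concentration could miss them. On stripes, a coating that repels interneurons leaves striatal neurons evenly distributed, yet they accumulate on a stronger one. Printed dots may behave differently, so check with a dose series, raising EphB1-Fc and clustering antibody together. Print Fc-only controls matching each level's molarity and antibody, and score each population separately, correcting for dot area. An even spread won't establish unresponsiveness, and gathering won't establish stopping. If striatal neurons show a preference only on stronger dots while their controls stay even, print at that strength.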